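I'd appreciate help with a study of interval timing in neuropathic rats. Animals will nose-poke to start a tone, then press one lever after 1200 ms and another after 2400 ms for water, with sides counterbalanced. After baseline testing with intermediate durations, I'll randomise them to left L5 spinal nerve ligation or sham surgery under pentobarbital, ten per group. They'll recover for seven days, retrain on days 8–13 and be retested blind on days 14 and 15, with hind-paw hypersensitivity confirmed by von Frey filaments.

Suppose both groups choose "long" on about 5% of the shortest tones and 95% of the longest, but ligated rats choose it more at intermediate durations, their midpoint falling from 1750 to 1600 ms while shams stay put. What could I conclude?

The first alternative to consider is that an injured hind paw changes which lever a rat reaches, or how well it performs. General impairment would tend to flatten the curve and pull both endpoints towards chance, yet yours remain at 5% and 95%. A mild side preference could affect only ambiguous tones, but counterbalancing means that it would push half the rats towards "long" and half towards "short". It is therefore unlikely to explain a 150 ms group shift, particularly if both lever assignments shift in the same direction.

The other risk is reading the result as a faster internal clock. A clock running about 9% faster could initially produce this shift, but six days of rewarded retraining would let rats relearn the anchors on that clock, tending to cancel it. A persistent shift could also reflect how durations are remembered or where the decision boundary sits. This limits the mechanistic claim while leaving the behavioural finding intact.

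Provided the change from baseline differs reliably between groups, you could conclude that nerve ligation makes rats classify intermediate tones as longer, lowering the bisection point by 150 ms, or about 9%, with discrimination of the trained durations preserved. That is reasonably described as relative overestimation of duration in a neuropathic pain model, and motor impairment is an unlikely explanation. It does not identify clock speed as the mechanism or separate pain itself from other consequences of nerve injury.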